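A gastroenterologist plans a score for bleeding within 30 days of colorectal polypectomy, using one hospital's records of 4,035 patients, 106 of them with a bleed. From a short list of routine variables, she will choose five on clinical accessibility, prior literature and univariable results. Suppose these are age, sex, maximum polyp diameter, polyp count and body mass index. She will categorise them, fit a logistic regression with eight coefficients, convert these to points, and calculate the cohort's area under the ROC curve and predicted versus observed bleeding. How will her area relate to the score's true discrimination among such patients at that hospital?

I start with what differs between her cohort and the patients to whom the answer applies. The hospital, case mix and recording practices are the same. The remaining difference is that her cohort's chance patterns helped set the weights. That error won't cancel, because fitting favours the data used, so I need its size.

The limiting number is 106 bleeds, about 13 per coefficient. As a rough calculation, fitting eight coefficients adds 8/106, or 0.075, to the squared standardised separation between bleeders and others. If the best achievable separation were 0.9, corresponding to an area near 0.74, she would see about 0.94 in her cohort and obtain about 0.86 in new patients. Those correspond to areas of roughly 0.75 and 0.73. To turn a useful score into a poor one, the gap would need to approach 0.1.

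Could choosing variables and categories widen it that far? Univariable screening adds some optimism, but her list is short and the choice is partly anchored in prior knowledge and accessibility. I would allow roughly another 0.01, unless she searches extensively for the best cut points, which nothing here suggests. Information lost through categories and rounded points affects both present and future patients, so it largely cancels if she evaluates the final point score.

I would take less comfort from predicted versus observed bleeding, since logistic regression reproduces the overall event rate in its own data by construction. That makes the agreement weak evidence of calibration, but adds no further bias to the area.

I expect her area to be a reasonable, slightly optimistic estimate of true discrimination at that hospital, probably high by about 0.02–0.03. That is smaller than its rough 95% sampling uncertainty of ±0.05. Bootstrapping the whole procedure, including selection, should trim the figure without changing the conclusion.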